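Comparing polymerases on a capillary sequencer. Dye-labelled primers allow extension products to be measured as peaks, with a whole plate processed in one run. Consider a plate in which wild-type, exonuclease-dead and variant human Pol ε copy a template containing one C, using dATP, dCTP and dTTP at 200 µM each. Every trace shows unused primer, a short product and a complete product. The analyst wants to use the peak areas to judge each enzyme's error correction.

Whatever the detector, C is a poor site for this purpose. Wild-type Pol ε passes it about as often as exonuclease-dead enzyme, chiefly by inserting A, so defective variants can appear normal. Rerun the plate with a lone template A, G or T, withholding its complementary nucleotide. Keep the others at 200 µM, with DNA in several-hundredfold excess over activity-matched enzymes. From peak areas, calculate bypass as 100 × complete / (complete + stalled). Because findings vary among laboratories, verify that the two controls separate before scoring variants.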